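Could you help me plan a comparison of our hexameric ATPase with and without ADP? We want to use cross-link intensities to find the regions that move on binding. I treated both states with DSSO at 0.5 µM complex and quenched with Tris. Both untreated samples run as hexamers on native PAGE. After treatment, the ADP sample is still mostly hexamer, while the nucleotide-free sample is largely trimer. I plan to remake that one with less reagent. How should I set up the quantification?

Hold on to that sample, because the comparison depends on whether those trimers exist in the tube. DSSO can leave a complex assembled in solution yet liable to split during electrophoresis. Lowering one dose would also confound nucleotide state with reaction conditions.

1. Run all four samples by size-exclusion chromatography at matched concentrations in physiological buffer, including ADP for the bound pair. Use a column that separates trimers, hexamers and dodecamers.
2. Compare each reaction with its own untreated control, since shape changes shift elution. The gel effect is sparsely documented, and your dissociation could be real.
3. Collect the well-resolved hexamer from each reaction, whatever its gel pattern. Start again only if recovery is inadequate.
4. Separate these pools on reducing SDS gels, digest monomer and oligomer bands separately, and compare extracted ion intensities across replicate reactions. Assign a link between subunits only if its signal is absent from the monomer.

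Fewer links between trimers without ADP could reflect a smaller contact or poorly placed lysines. That alone would demonstrate neither disassembly nor failed chemistry.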